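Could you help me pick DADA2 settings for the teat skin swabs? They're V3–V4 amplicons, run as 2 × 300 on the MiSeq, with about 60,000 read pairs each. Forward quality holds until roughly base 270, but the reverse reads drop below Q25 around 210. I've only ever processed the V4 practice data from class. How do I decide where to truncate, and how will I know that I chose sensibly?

I'd start with truncLen = c(260, 200) after removing primers with cutadapt. In filterAndTrim, use maxEE = c(2, 4), truncQ = 2 and maxN = 0.

Unlike V4, V3–V4 leaves little spare overlap, so you need to cut poor tails while keeping enough to merge. With the usual 341F and 805R primers, most inserts are about 400 to 430 bases without primers. DADA2 needs 12 overlapping bases, so aim for truncation lengths totalling at least 450. Yours would total 460, leaving about 30 on the longer inserts. Dipping below Q25 is fine because DADA2 models those errors.

Confirm your primers and whether the facility has removed them. If they're still present without variable spacers, you can instead use trimLeft = c(17, 21) for that pair, with truncLen = c(275, 220), since truncLen then includes the primers.

Try six to ten samples and track reads through each step. As rough guides, you want 70% or more to pass filtering and at least 80% of those to merge. Heavy filtering losses call for a slightly shorter reverse read or a reverse maxEE of 5. Poor merging usually means you need longer reads. Losing more than about a quarter of reads as chimeras suggests leftover primers.

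Then plot the merged lengths, expecting clusters near 405 and 425. Staphylococcus belongs to the longer group and should be common on teat skin, so its absence would be a warning that you cut too much. Check your mock community too, if you have one. When shifting the cuts by ten bases barely changes the composition, use those settings for everything.

If merging stays poor, forward reads alone will still give useful genus profiles.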